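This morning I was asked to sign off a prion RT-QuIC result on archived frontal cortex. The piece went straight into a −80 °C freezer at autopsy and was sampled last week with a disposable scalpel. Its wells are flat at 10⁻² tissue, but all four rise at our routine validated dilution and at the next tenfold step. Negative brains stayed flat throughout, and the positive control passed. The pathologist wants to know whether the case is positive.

Is there any reason to distrust these curves? Archived brain gives me pause when it has been fixed, embedded and dewaxed. That material tends to amplify even when concentrated, negatives sometimes join in, and a shared microtome can pass prions between blocks. I would then want clean recuts and a calling dilution established against many similarly embedded negatives.

This piece, though, went directly into the freezer and was cut with a disposable scalpel. It never met dewaxing solvents or a microtome. There is no block face to trim, and settings developed for paraffin sections have no bearing on it.

The ordinary interpretation holds. Concentrated frozen brain inhibits the reaction, and dilution relieves the inhibition while leaving enough seed to detect. Flat wells at 10⁻² followed by complete responses further down the series are just what I'd expect from a positive specimen, and the controls give me no cause for doubt.

I'll apply our existing frozen-tissue criteria and report the case as positive for prion seeding activity, noting that the most concentrated wells are consistent with inhibition.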